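A tool aimed at a whole population usually misses some members, and whom it misses can depend on timing.

Soon after a mouse heart attack, a fluorescent reporter for activated fibroblasts overlooks most cells that already contain the activation protein, probably because it lags behind. The supposedly inactive comparison group is therefore contaminated with active cells.

In developing mouse cortex, small tracer injections label neurons projecting to lower brain regions but miss the earliest-born group. Assigning every unlabelled neuron to the other class can reverse the apparent birth order. In each case, intended reach is mistaken for actual reach.

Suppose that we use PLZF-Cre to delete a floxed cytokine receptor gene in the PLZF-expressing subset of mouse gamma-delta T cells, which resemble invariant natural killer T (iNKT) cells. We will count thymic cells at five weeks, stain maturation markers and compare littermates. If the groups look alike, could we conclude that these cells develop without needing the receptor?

That conclusion requires the genetic switch to have worked everywhere, and in time. Cells reached late or never can behave normally and conceal a dependence. Deletion might trail PLZF expression as the heart reporter trails activation, or spare the youngest cells as the tracer spares one cohort. An essential receptor would then be written off. There is also a complication that labels lack: removing a gene leaves its existing protein behind.

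In iNKT cells, PLZF-Cre deletion of the receptor gene Il2rb leaves numbers and subsets normal, although lifelong deficiency severely depletes them. Late, partial deletion and lingering protein are the probable reasons. For gamma-delta cells this is only a suspicion. To settle it, genotype sorted cells at each developmental stage, stain the receptor against stage-matched controls, and include mice lacking the gene from the outset. Until the protein is shown to vanish in time, conclude only that the cells tolerate the loss achieved.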